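Seven insulin-producing neurons sit in each half of a fly larva's brain, regulating growth. I read that VGAT-Gal4, a genetic tool supposedly targeting GABA-releasing neurons, reaches them too, so their effects on size can be credited to the wrong class. Any selector may catch populations that nobody examined when naming it.

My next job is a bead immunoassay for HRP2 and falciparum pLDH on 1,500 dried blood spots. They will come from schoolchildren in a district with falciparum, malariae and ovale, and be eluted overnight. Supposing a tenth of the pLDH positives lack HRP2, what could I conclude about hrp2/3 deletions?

My pLDH antibody is the selector, and the minor species could be my insulin neurons. They make no HRP2, so if the antibody binds them, I would credit their normal state to falciparum and overestimate deletions.

On the Bioline P.f/P.f/P.v cassette, most malariae and ovale infections seem to give the falciparum pLDH line alone, although results vary among labs. For my beads this is only a suspicion, which I should test with confirmed samples of each species separately.

So I could conclude only "malaria positive, species unresolved". Even "probable falciparum" goes too far. I'll keep a punch from each spot, run four-species PCR on the discordant ones, and investigate deletions only where falciparum is confirmed.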